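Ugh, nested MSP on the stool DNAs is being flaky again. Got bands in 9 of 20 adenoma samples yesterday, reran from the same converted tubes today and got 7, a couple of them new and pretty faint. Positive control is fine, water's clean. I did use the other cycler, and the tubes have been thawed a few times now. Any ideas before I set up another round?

My best bet is that you have only a copy or two of methylated template per reaction, so a tube gets one on some days and misses on others. Adenomas shed little DNA, and even at an average of one copy per reaction, about 37% of reactions get none. That explains samples appearing as well as disappearing, and nine versus seven is no real drop.

Thawing could be making it worse, since converted DNA is fragile, though it wouldn't create new positives. Make single-use aliquots in low-bind tubes and keep them at minus 80. The faint new bands could also be mispriming on the other cycler or sporadic carryover, which one clean water won't exclude. Go back to the original machine and open first-round tubes well away from setup.

Before repeating all 20, run two consistent positives, four that flipped and two consistent negatives in triplicate, starting from the first round. Include several waters, converted unmethylated DNA, and methylated control diluted to roughly 30, 10 and 3 copies, because a strong control hides lost sensitivity. If the flippers and lowest dilution are patchy while the negative controls stay clean, it's sampling. Bands in the unmethylated DNA suggest mispriming or incomplete conversion, so try annealing 2 degrees higher and about five fewer cycles in round two. Bands in water mean fresh reagents and a cleanup.

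If it is sampling, convert more DNA, elute in 10 to 15 µL and put more into round one. Spike the weak control into a negative stool sample first, since extra template can bring inhibitors, and clean it up again if the spike fails. Fix a calling rule in advance, such as two of three replicates, and apply it to all samples.

Should it stay flaky, I'd switch to probe-based qMSP or droplet digital PCR with an amplicon under 100 bp, plus a human reference such as ACTB, since most stool DNA is bacterial. You could also add a second short assay elsewhere in the island, on the opposite strand, and count either as positive, since it samples different molecules. The gain in stool is uncertain and false positives accumulate too, so pilot it with adenoma-free samples alongside.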